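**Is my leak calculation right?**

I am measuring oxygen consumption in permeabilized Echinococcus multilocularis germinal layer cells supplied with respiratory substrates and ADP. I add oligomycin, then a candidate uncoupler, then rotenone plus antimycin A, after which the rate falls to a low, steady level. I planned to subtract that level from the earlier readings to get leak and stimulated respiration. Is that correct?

**Best answer**

Yes, it is. Subtraction misleads when the inhibitors fail to lower oxygen consumption, as reported for intact germinal layer cells, because the remainder may then include mitochondrial respiration. Your permeabilized preparation drops to a clear plateau, so the usual correction applies. For each well, subtract that plateau from the rate after oligomycin to obtain leak, and from the rate after your candidate to obtain stimulated respiration. Compare the increase with vehicle and FCCP wells, and check for loss of membrane potential before calling the compound an uncoupler.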